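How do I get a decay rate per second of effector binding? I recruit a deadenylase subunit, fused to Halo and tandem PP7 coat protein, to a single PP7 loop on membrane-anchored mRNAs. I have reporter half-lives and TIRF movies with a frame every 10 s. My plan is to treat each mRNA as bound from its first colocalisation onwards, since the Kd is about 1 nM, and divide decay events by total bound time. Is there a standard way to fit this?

Fix the denominator first. Tandem PP7 coat protein occupies a cellular loop for a few seconds at a time, with repeated visits by different molecules. Your effector is probably intermittent too. Counting everything after first arrival inflates bound time and understates activity while bound.

Remeasure dwell for your fusion using about 1 nM ligand, 100 ms exposures and frames about 0.3 s apart. Fit on times with minimal bridging, allowing for missed short visits and truncation. If dwell holds steady across laser powers and drops with a weaker loop, dark spots on visible RNAs reflect departures.

Next estimate occupancy f, the background-corrected fraction of frames with protein present, under near-complete labelling and at the expression level used for decay. Sparse labelling hides most occupants. If the effector acts only while bound, a rough estimate is (k_tethered − k_control)/f, where k = ln 2/half-life. Deadenylation takes many steps, so treat this as an effective rate.

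Confirm recruitment as any colocalisation of at least 8 s within 5 min, imaged every 2 s, but never substitute that positive fraction for f.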